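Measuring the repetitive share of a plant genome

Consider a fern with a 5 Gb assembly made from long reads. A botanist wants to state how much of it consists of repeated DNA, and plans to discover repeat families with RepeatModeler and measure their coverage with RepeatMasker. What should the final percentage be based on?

For any large long-read assembly, add a standalone Tandem Repeats Finder search by default. Replace interspersed repeats with Ns in a copy, search that copy with recorded settings, and merge the hits with RepeatMasker's intervals so that each base counts once.

Library results can look complete when they are not. In the slug *Deroceras laeve*, they show almost no satellites and omit most tandem sequence, and the dedicated search adds over a quarter of the assembly. A fern's shortfall may differ. Measure it directly, list it separately, and report the merged length divided by assembly length.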